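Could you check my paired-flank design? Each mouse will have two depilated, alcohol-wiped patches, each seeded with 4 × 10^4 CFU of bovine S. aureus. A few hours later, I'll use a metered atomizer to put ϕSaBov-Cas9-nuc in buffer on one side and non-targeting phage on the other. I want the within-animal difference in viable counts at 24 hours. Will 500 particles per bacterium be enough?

That dose is enough if you mix it into hydrogel and swab it on. Sprayed in buffer, it gives no detectable reduction on mouse skin, whereas in swabbed gel it lowers viable counts. The likely reason, still unproven, is that drying stops the bacteria from making Cas9 and its guide RNA.

Keep your pairing, and prepare 2 × 10^7 particles per patch in Dynarex hydrogel. Give the opposite flank non-targeting phage in the same gel, using a fresh swab, and compare counts at 24 hours. Leave the atomizer out of this experiment.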